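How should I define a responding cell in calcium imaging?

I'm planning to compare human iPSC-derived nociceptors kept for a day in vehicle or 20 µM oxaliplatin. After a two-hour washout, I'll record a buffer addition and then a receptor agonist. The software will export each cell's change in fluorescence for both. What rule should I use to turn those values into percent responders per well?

Use a capped threshold: cutoff = min(well's buffer mean + 3 SD, ceiling), where SD is the standard deviation. Choose a single ceiling in advance, higher than untreated buffer noise and lower than unmistakable agonist signals. One Fluo-4 setup uses 18 intensity units, but yours needs its own calibration at fixed settings.

After that treatment, even with the washout, some nociceptors respond to buffer itself. This is established for one line and pipetting arrangement. Plain mean + 3 SD treats their signals as noise. If a tenth of the cells respond equally and the rest stay flat, the cutoff climbs to the full height of that response, hiding every smaller agonist response.

Cells whose buffer signal passes the ceiling can also pad your agonist count, so give their percentage separately and repeat the comparison without them. For TRPV1, you can instead add 3 µM tetrodotoxin, which abolishes buffer responses and spares TRPV1 signals.

Capping is practical, but hasn't been shown to beat other rules for accuracy. Look at your biggest buffer traces, leave the cutoff alone where they are technical noise, and cap where they are real transients.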